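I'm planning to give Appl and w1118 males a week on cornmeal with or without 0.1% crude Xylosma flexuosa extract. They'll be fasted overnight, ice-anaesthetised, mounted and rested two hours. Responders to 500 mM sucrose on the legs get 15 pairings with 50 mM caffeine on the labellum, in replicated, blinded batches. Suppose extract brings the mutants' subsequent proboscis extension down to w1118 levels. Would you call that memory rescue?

We are scoring a withheld proboscis, so let's ask whether the extract could produce that without improving memory. Duller sugar sensing could, but we admit only flies that respond to 500 mM sucrose, a strong stimulus, after an overnight fast. The loss would have to spare that response yet erase the whole genotype gap shortly afterwards. A modest threshold shift is unlikely to do that.

Could the extract make caffeine more punishing? At 50 mM it is already strongly aversive, the extract has been withdrawn overnight, and prolonged bitter feeding is at least as likely to increase tolerance. We also have extract-fed w1118 flies, in which a general taste change should lower extension faster during training, even if their final scores are near the floor.

So yes, provided untreated mutants show the deficit, we can reasonably call this rescue of short-term aversive taste memory performance. We should show the responder fractions and training curves for all four groups, and would need sucrose-only and unpaired controls to defend the reading if those hinted at a general suppression. The result would not tell us whether acquisition or retention improved, or whether Appl's own function was restored.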